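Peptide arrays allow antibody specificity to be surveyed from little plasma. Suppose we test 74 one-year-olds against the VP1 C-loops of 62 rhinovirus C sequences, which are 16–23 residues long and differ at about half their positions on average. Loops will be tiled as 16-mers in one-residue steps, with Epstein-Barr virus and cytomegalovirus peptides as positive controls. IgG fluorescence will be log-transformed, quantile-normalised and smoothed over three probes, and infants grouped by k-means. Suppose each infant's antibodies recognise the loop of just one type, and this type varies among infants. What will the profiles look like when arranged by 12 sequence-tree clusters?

A loop of 16–23 residues yields between one and eight overlapping 16-mers. A linear epitope usually spans fewer than 16 residues, so several successive peptides from the longer loops will contain it. Recognition of one loop should thus produce a short run of bright probes among a few hundred loop probes.

Arranging 62 sequences into 12 clusters places about five in each, on average. We might wonder whether related loops would light up together and hide the specificity. That requires them to share the residues that the antibody contacts. With about half the positions differing, a typical pair is unlikely to preserve a whole epitope. Close relatives are more alike and could share an occasional peptide, but we have supposed antibodies that distinguish one type, so any such signal would stay local and would not spread across the tree.

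The processing should preserve this pattern. Log transformation compresses peak heights, and quantile normalisation retains the rank order of probes within each infant, so neither moves a peak to another loop. Three-probe smoothing extends a signal by only one probe on each side, although it can lower a very narrow peak. The Epstein-Barr virus and cytomegalovirus peptides will react in infants with antibodies to those viruses and are read separately. K-means will tend to group infants who share a peak, though a group's average may show several small peaks if it pools different specificities.

Each infant's profile should therefore show one narrow peak within the cluster containing the recognised type, with the other eleven clusters near background. The peak's position will differ among infants. A heat map of all 74 will show scattered short bands, lining up into small blocks where infants recognise the same type.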